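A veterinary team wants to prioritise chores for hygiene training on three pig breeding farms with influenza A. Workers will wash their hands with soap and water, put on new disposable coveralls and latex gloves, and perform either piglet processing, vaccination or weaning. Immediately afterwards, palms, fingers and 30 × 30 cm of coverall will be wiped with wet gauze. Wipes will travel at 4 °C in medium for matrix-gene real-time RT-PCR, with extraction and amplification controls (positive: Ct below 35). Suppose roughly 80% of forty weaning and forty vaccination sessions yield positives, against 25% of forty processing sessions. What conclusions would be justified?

The comparison is about 32 of 40 positive sessions for both weaning and vaccination against 10 of 40 for processing. That is roughly a threefold difference, far beyond ordinary sampling variation.

Could workers have carried the RNA before starting? They wash and put on new gloves and coveralls, so little should be present. Any residual background would also apply to all three chores. To create this gap, it would have to contaminate over half of the weaning and vaccination sessions while sparing processing, and nothing in the shared preparation would do that. The pattern also makes biological sense, since piglets near weaning tend to shed more influenza than the newborns handled at processing.

The assay detects viral RNA, so the percentages describe contamination, without measuring infectivity or transmission.

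On these farms, weaning and vaccination contaminate workers' hands and clothing much more often than processing does. Training should prioritise both equally, stressing glove and coverall changes and handwashing afterwards, while keeping routine precautions for processing, where one session in four is still positive.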